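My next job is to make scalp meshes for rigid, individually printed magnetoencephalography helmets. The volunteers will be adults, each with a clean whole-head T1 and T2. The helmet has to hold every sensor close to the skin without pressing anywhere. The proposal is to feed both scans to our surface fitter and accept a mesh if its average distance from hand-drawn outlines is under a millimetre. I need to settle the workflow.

A rigid helmet can pinch at one bad patch, which an average would hide. In newborns, adding T2 to FSL Betsurf can enlarge such local errors against T1 tracings, and thresholding T1 can beat even T1-only fitting on worst error. For adults that is only a warning, so I'll test it.

On four heads, I'll compare both fits with a filled T1 mask, thresholded to maximise w0 × w1 × (m0 − m1)², where w and m are each side's voxel fraction and mean intensity. I'll choose by worst error, including T2 only if it helps against outlines drawn on both contrasts.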